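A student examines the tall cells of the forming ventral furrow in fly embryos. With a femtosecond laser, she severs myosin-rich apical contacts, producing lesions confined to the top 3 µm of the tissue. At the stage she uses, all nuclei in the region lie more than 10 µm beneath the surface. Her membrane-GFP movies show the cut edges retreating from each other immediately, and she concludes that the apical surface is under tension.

Question 1. When can retreating edges give a false impression of tension?

Answer. They can mislead in flat, overlapping cells, where nuclei lie just under junctions and striking one is associated with outward movement.

Question 2. Could that be happening in her embryos?

Answer. No. Her lesions end at 3 µm, more than 7 µm short of any nucleus.

Question 3. How should she proceed?

Answer. She should keep her conclusion and measure initial recoil speed as usual. Her existing movies are sufficient, and she need not add a nuclear label.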